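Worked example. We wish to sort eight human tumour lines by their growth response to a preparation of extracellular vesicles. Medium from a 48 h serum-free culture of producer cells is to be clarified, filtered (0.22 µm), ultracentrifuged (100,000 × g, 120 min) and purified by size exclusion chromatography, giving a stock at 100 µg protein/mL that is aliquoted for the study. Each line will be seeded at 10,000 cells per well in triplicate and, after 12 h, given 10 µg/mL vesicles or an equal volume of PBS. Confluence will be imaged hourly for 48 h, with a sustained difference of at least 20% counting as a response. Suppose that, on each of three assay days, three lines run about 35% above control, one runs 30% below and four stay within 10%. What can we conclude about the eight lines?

The detail to notice is that all the vesicles come from one aliquoted stock. Vesicle preparations can vary between production runs in cargo and in particles per microgram of protein, so we might wonder whether a line's classification reflects the batch it received. For that to produce the differences here, different lines or assay days would have to receive different preparations. They do not. Every line gets the same material at the same concentration, so batch variation cannot explain why one speeds up while another slows down. Another run might be more or less potent, but our aim is to sort the lines by their response to this preparation.

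We can therefore take the results as they stand. Each line is compared with its own PBS control, which allows for its underlying growth rate and the added volume. The stock is diluted tenfold, so both treated and control wells receive 10% of their volume as the addition. The responses clear the 20% threshold by about 15 and 10 percentage points, while the remaining lines reach no more than half of it. No line is borderline, and the same pattern on three separate days makes a chance seeding or imaging error an unlikely explanation.

The eight lines fall into three groups. Three are stimulated, with confluence about 35% above control. One is inhibited, with confluence about 30% below control. Four are non-responders by the chosen criterion, staying within 10% of control.

Thus half of the panel responds to this preparation at 10 µg/mL over 48 h, as measured by confluence, and both the presence and the direction of the response depend on the recipient line.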